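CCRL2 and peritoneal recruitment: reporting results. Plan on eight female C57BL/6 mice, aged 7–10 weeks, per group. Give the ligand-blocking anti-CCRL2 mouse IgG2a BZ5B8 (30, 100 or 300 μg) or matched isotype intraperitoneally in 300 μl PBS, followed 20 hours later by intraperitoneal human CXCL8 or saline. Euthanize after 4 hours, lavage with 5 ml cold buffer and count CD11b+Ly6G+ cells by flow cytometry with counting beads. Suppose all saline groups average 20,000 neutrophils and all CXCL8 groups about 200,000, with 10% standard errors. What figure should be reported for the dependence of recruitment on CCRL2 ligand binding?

Report 0% inhibition at each dose, with a rough 95% confidence interval of ±35 percentage points per comparison. Recruitment shows no detectable dependence on CCRL2 ligand binding under these conditions.

Net recruitment is 200,000 minus 20,000, or 180,000 neutrophils, with either BZ5B8 or isotype. Inhibition is therefore 100 × (1 − 180,000/180,000), which is zero. Each net value has a standard error of about 20,000 cells, or 11%, giving about 16% for their ratio. A large contribution is excluded, although a modest one could be missed.

A null result could mislead if too little antibody remained to block the receptor, but that is unlikely here. The top dose is roughly 15 mg/kg, mouse IgG2a persists for days, and the experiment ends 24 hours after dosing. Even spread through several millilitres of body fluid, 300 μg gives a concentration of some hundreds of nanomolar, well above what a typical blocking antibody needs. There is also no trend across the tenfold dose range, and the tenfold response to CXCL8 leaves ample room to see a reduction.

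The entry should state that blocking CCRL2 ligand binding with 30–300 μg of BZ5B8 did not measurably reduce CXCL8-induced peritoneal neutrophil recruitment at 4 hours, which remained at about 100% of the isotype control.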